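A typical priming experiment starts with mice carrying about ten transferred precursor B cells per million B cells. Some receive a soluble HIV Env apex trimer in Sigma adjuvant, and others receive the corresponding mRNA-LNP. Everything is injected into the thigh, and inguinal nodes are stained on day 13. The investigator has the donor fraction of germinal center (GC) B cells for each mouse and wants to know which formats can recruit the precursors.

Start with what produces a donor GC cell. A recognizable epitope must reach lymphoid tissue, meet a precursor, and activate it. Schematically:

Recruitment ≈ available precursors × chance of meeting intact epitope × chance of responding.

The question concerns the last factor. Because the first is tiny, a low second factor can push the product below detection. Using one injection site would cancel that factor only if it served both formats equally. However, this protein formulation can barely prime from muscle while working intraperitoneally at the same dose. Trimer damage is a possible, untested reason.

It follows that the protein needs a route that lets it act. Mix 10 μg in 100 μL of PBS with 100 μL of Sigma adjuvant for at least 25 minutes, and inject intraperitoneally 24 hours after transfer. On days 8 and 13, calculate 100 × donor GC cells / all GC B cells in the spleen, confirming specificity with antigen and epitope-knockout probes. Keep mRNA intramuscular, with intramuscular protein as an extra route control.

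The resulting comparison is between whole regimens. Evidence covers one trimer and adjuvant in mice, so pilot both routes for others.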